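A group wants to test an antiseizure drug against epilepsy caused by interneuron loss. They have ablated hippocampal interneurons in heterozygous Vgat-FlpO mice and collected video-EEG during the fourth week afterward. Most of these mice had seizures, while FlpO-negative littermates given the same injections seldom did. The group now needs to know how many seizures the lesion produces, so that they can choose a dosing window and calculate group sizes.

The calculation needs a number that these recordings cannot supply. Vgat-FlpO carriers can seize after injection and implantation with their interneurons intact. Half or more may do so, sometimes as often as mice ablated weeks earlier. The evidence is limited to one colony, so measure your own. Otherwise, the drug may be tested mostly against seizures that the lesion never caused.

Run a pilot in identically operated carriers, randomized to ablation or control treatment. Allow two weeks of recovery, collect at least a week of continuous baseline video-EEG, and then trigger ablation. Keep recording for at least four weeks. For each week, subtract the controls' mean change from baseline in seizure frequency from that of the ablated mice.

Use this excess and the variation between animals to plan the drug experiment. Expect the largest excess in week one and only a modest one by week four. At equal variance, an effect half as large requires about four times as many mice. If carriers seize at baseline, describe the model as, at most, epilepsy worsened by interneuron loss.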